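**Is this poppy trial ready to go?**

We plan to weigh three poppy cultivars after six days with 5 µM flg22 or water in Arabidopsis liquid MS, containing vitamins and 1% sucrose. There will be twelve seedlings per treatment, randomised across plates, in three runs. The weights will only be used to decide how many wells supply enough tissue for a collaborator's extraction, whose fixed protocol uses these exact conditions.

**Best answer**

Edge effects would be the common objection, but randomising keeps them from favouring a treatment. What catches my eye is one species' medium being applied to others, which can conceal what they are capable of. Medium optimised for adult mouse pituitary cells likewise hides how much better newborn cells are at making organoids. In poppy, sucrose medium can mask flg22 growth inhibition, so that responsive cultivars get called insensitive.

That mistake, however, requires carrying the result beyond the conditions tested. You want the tissue yield in precisely the medium your collaborator will use. If sugar blunts inhibition in your trial, it will do so in the real harvest too, and your estimate ought to include that.

Go ahead with the 1% sucrose. For each cultivar and treatment, divide the mass required by the mean yield per well, and add your usual margin.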